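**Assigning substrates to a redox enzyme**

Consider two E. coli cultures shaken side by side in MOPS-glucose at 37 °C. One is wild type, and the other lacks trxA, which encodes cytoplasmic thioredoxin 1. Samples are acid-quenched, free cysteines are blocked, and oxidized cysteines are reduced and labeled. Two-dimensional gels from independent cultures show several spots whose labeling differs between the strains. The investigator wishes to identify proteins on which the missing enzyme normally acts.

The choice of growth conditions depends on the direction of the missing reaction. When a mutant lacks the periplasmic oxidant DsbA, aeration can supply some of the missing disulfides and conceal substrates. Such a screen calls for completely filled, sealed tubes alongside aerated cultures.

Thioredoxin 1, however, is a cytoplasmic reductant. Oxygen cannot replace an enzyme that removes disulfides. Aerobic growth instead helps generate the oxidation that accumulates in its absence, and restricting oxygen could weaken the signal. The shaken cultures are appropriate, and the standard procedure applies.

1. Grow both strains with the same flask shape, volume and shaking speed, and sample at a matched density in exponential growth, such as OD600 0.4.
2. Move 1.8 mL straight into 200 µL of ice-cold 100% (w/v) TCA, and keep it on ice for 20 minutes or longer to preserve the thiol state.
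3. Collect the precipitate and block free thiols under denaturing conditions. Remove excess blocker, reduce the oxidized cysteines, and label them.
4. Separate the proteins and record both label and stain. Normalize each to abundant reference spots verified to be unaffected by the deletion. Being cytoplasmic does not by itself qualify a reference in this experiment.
5. Calculate label per protein for every spot, so that altered abundance is not mistaken for altered oxidation.
6. Divide the mutant value by the wild-type value, because substrates should gain label. A reproducible rise of about 1.5-fold is a reasonable working threshold.
7. Identify those spots and check for cytoplasmic location and conserved cysteines.

The investigator already has suitable gels and can proceed directly to quantification. The resulting proteins are candidates, since a deletion can also act indirectly, and other reductants may cover for some true substrates. Testing whether purified thioredoxin reduces a candidate helps establish a direct relationship.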